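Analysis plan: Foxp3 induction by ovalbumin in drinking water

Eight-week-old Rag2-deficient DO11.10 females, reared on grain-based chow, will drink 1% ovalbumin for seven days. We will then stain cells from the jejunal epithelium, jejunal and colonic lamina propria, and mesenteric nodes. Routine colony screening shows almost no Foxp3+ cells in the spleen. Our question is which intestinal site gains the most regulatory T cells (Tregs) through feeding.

The only baseline comes from spleen, whereas the question concerns the gut. Without any ovalbumin, this strain's intestinal CD4+ T cells can include a larger Foxp3+ share than those of wild-type mice, even when the thymus has none. Ranking sites by their final frequencies could simply rank what was already there.

1. We will sample every site, plus thymus and spleen, in plain-water littermates and wild-type BALB/c mice. Reports from other laboratories conflict, so this will establish whether our colony has the background.
2. Because the background depends partly on food, we will repeat both water treatments on purified casein diet started before weaning.
3. We will rank sites by treated minus untreated values within each diet, reporting absolute counts alongside percentages.
4. We will not exclude cells as thymic using Helios, Neuropilin-1 or Treg-specific demethylation, since background cells can show all three.
5. We will attribute a gain to conversion only if sorted naive Foxp3-negative cells also become Foxp3+ in fed, congenically marked hosts.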